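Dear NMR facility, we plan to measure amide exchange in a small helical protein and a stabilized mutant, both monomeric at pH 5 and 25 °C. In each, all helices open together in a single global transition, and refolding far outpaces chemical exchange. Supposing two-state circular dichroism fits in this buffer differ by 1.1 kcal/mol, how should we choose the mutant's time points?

Your energy gap rests on an assumed number of states, and a mistaken assumption gets paid for in whatever is fitted. In cattle genetics, for instance, declaring DNA-based predictions free of residual noise when they aren't should depress their estimated correlation with the real trait. In proteins, stabilizing an independently fraying helix can exaggerate the apparent global gain, probably because two transitions are fitted as one, and the core amides then barely slow.

Your proteins have no such helix, so two states is the right description. Calculate exp(ΔΔG/RT), which is about six, and multiply the parent's core sampling times by that.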